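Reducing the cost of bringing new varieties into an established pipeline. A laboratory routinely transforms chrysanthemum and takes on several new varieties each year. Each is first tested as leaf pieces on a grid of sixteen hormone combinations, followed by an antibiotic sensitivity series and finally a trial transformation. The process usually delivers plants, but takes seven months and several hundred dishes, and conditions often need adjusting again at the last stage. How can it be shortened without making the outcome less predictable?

I would merge the three stages into one small transformation experiment, using the few media that have already worked for you. The late adjustments probably arise because the grid optimizes regeneration of healthy, uninfected leaf, whereas Agrobacterium, the antibiotic that clears it and the selective agent all change the response. Testing under real conditions should be both faster and more predictive.

Start with the old records and find the three or four media that, between them, would have given acceptable results for nearly every past variety. Check the choice by leaving out each variety in turn and asking whether media chosen from the others would have served it. The same records should give you two selection levels that cover most varieties.

Inoculate each newcomer with your usual strain carrying an intron-GUS or fluorescent reporter. Three media at two selection levels, with three dishes of ten explants each, take eighteen dishes. Add an uninfected dish for each combination to reveal escapes, an infected but unselected dish for each medium, and a dependable variety on its usual protocol. That makes about thirty dishes, or sixty with a second batch started two weeks later, which is worthwhile because infection varies between runs.

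Score transient expression on a few spare pieces after several days, then choose conditions at eight to ten weeks by the number of explants giving reporter-positive shoots. Poor early expression calls for another strain or different cocultivation conditions. Expressing callus with shoots only on unselected plates suggests lighter or delayed selection, as chrysanthemum is often very sensitive to kanamycin. If nothing regenerates, try stem segments and return to the full grid for that variety alone.

I would expect three to four months for cooperative varieties. Run both schemes on the next two or three arrivals before switching, and establish uniform shoot cultures as soon as material arrives, since differences in leaf age can swamp those between media.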